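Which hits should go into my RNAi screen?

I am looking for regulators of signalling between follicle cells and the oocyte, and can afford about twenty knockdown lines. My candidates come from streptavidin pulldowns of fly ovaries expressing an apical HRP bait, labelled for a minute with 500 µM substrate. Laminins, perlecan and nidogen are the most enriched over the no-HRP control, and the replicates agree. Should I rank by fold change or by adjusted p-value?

Best answer: Hold off ordering flies, because neither ranking tells you what was near the bait. Those hits are basement membrane components, and your conditions can make that layer the main site of labelling even with HRP micrometres away. Such labelling is reproducible and enzyme-dependent, so it passes both statistical filters.

Stain labelled ovaries for bait and biotin, and look across the whole epithelium. If biotin peaks basally, treat some fixed, labelled material with 0.05% collagenase for 30 minutes. Loss of that signal points to matrix. Turn up the laser to see any faint apical labelling.

The essential repair is to relabel with less substrate. Try 80, 50, 40, 20 and 10 µM at unchanged timing, using exactly the preparation you will harvest. Pick a dose where biotin reliably peaks at the bait and (apical intensity − background) / (matrix intensity − background) is high. A different preparation or compartment will need another series.

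Then redo the pulldown and choose your lines from the new list. Support for this fix comes from imaging rather than mass spectrometry, so confirm that your favourite candidates really are apical.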